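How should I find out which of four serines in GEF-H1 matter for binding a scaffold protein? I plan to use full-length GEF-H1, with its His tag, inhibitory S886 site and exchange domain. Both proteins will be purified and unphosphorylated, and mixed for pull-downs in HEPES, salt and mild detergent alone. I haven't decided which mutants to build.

**Best answer:** With any loss-of-binding mutant, ask what else the change could break, because that damage gets charged to your residue. Mutations that stop HIV integrase binding RNA also detach the host protein INI1, which inflates the case for RNA. GEF-H1 has its own version of this problem in cells, where S399A drives up phosphorylation of S886 and thereby loses IKKε.

For that to happen, something has to put phosphate on S886. Your proteins start without any, and your tube has neither a kinase nor ATP, so that route is closed.

Make the four single alanine mutants on the wild-type background, with no S886A doubles or phospho-blots. Pull down equal amounts at a subsaturating scaffold concentration, alongside wild type and empty beads. Divide bound scaffold by recovered GEF-H1, and do the usual folding check on any weak binder.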